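In cultured human cells transiently expressing synthetic peroxisome-ER tethers, changing the linker can also change tether targeting and peroxisome position, although the evidence is only qualitative. A long tether can mark peroxisomes and gather them near the nucleus, while a short one often looks dimmer and more diffuse and leaves them dispersed. Reading that comparison as a test of spacing risks crediting gap width with a localization effect.

Activity in normal cells can also fail to predict rescue. ER tethering supports the peroxisomal calcium rise after ER release, and both constructs can increase that rise in normal cells, though the long one does so inconsistently. With the native tether ACBD5 depleted, the long one can partly restore the rise while the short one gives no detectable rescue. Better targeting or perinuclear position may explain this, but the short construct may simply be less abundant.

These patterns apply to HeLa cells and one pair of linkers, of 14 and 61 residues, that also differ in rigidity. Another scaffold or cell type may behave differently, so don't assume that longer is better. For any organelle pair, however, equal expression does not guarantee equal bridging at the same sites, and adding to a contact is a different test from replacing it.

By default, image each variant against an organelle marker 24 hours after co-transfection with your sensor, comparing targeting and organelle position in cells of similar total tether brightness. If both match, this confound is unlikely.

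If they differ, first try matching cells on peroxisomal tether signal and position. If the constructs barely overlap, redesign them.

Before claiming replacement or equivalence, test each tether under both control and ACBD5 siRNA. Transfect siRNA 72 hours before imaging, and tether and sensor plasmids 24 hours before. This doubles the conditions and lowers the calcium baseline, but separates rescue from enhancement. Include a non-bridging control and test the tether-by-depletion interaction across independent transfections, since one significant and one non-significant result do not establish a difference.

A workable assay is 100 µM histamine in calcium-free buffer for ER release, then 1 mM calcium for plasma membrane entry. Judge rescue on the first rise, because ACBD5 depletion can spare the second. Report the baseline and each rise separately, and repeat with a cytosolic sensor, because tethers can lower both compartments' baselines.

Skip depletion if you only need to know what a construct does in normal cells, or if your cells already lack the native tether. Attribute a difference to spacing when electron microscopy shows different gaps while targeting, position and contact extent match. Otherwise, report a construct effect.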